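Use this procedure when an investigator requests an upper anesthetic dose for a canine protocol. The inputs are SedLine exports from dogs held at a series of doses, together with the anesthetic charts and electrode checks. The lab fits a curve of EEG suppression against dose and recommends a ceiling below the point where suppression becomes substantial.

1. Before fitting, inspect raw EEG, suppression ratio and muscle activity at every dose, because heavy suppression can come with either high or low artifact.
2. Retain flagged, nearly flat epochs with little muscle activity and acceptable impedance. Deleting this probable suppression could set the ceiling too high.
3. Repeat the inspection for each drug. For unknown reasons, artifact at depth may exceed awake values with sevoflurane while staying below them with isoflurane or propofol.
4. Fit with and without exclusions, because evidence is limited and you need to know whether your ceiling moves.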